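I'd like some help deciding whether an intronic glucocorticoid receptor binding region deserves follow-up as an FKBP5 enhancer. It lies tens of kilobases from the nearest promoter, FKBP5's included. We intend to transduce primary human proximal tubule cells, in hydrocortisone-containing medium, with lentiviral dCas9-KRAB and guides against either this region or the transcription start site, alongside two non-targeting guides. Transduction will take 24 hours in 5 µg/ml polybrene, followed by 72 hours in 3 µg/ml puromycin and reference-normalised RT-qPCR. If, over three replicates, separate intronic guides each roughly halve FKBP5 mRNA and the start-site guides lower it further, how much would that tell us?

My first question is whether KRAB could lower FKBP5 without this region being an enhancer. It recruits machinery that deposits repressive chromatin, which can spread, so I could be looking at regional silencing. But strong repression by dCas9-KRAB is usually concentrated within roughly a kilobase or two of the guide. To halve expression directly, it would have to reach a promoter tens of kilobases away within about four days. Longer spreading can occur, but it is an unlikely explanation at this distance and timescale. Repression delivered through a loop to the promoter would itself suggest a regulatory contact.

I also wonder whether dCas9 sitting in an intron could obstruct RNA polymerase. That effect depends on strand and is generally weak in mammalian gene bodies far from the start site. I would not expect separate guides each to halve the mRNA that way, and their agreement also makes off-target effects unlikely.

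The conditions suit the question. Hydrocortisone should keep the receptor active, so a hormone-responsive enhancer has activity to lose. The non-targeting guides share the virus, polybrene and puromycin exposure, and the start-site guides show that repression works in these cells.

I would take that result as good evidence that the region contributes to FKBP5 expression in proximal tubule cells in this medium, and it would deserve follow-up. A halving, with stronger repression at the start site, fits one enhancer among several inputs, although incomplete silencing means it does not measure the region's exact share. Next I would repeat it with and without hydrocortisone, then edit the receptor motif to test whether the effect depends on receptor binding.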